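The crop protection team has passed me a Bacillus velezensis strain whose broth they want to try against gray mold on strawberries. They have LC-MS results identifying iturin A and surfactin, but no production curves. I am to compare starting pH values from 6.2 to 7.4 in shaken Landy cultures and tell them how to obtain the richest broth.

MES looks natural for my lower values. However, in B. subtilis, 100 mM MES can leave severalfold less mycosubtilin, a relative of iturin A, and less surfactin as well. If this strain responds similarly, changing buffers midway would make acidic medium seem unproductive, and blending could depress everything.

I will run the series in 100 mM MOPS alone (20.9 g/L free acid), adjusted at growth temperature and filter-sterilized, beside an unbuffered control. I can live with extra drift, though I must watch the weakly buffered 6.2 flasks.

I cannot assume the effect crosses species, so I will add a MES comparison at 6.5, with MOPS at that same value. Any difference calls for pH-controlled cultures with and without MES.

Stopping on day two could miss late surfactin, and iturin might decline as mycosubtilin can. I will track each compound, biomass and pH every 12 hours until at least hour 72, continuing while titers rise, and then choose the pH and collection time jointly.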